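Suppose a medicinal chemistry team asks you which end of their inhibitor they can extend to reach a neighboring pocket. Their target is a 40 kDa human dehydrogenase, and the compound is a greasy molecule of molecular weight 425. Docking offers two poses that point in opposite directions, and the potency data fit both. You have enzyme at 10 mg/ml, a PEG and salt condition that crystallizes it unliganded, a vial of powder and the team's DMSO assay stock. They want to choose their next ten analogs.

Their choice depends on the pose, the pose depends on a crystal with a well-occupied site, and that crystal may depend on what you dissolve the powder in.

Most of us would reach for the assay stock. But think about what happens as it enters the drop. The DMSO disperses, its solvent power largely disappears, and a greasy molecule is stranded in salt solution. You can get a carpet of precipitate and no crystals. Then you are tempted to add less, and you risk density too weak to tell one end of the inhibitor from the other. So change the vehicle before you change the dose.

Here is one to write down. By volume, it is 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, with 5 mm Tris-HCl at pH 8.0, meaning 5 µl of a 1 M buffer per milliliter, and water for the remainder. We think the surfactant keeps the compound in micelles. That explanation is unproven, and the recipe's track record is slight, so you will test it as you go.

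Dissolve the powder to 10 mM. Divide 100,000 by the molecular weight and you have the microliters per milligram, here about 235. Mix a microliter of enzyme with a microliter of reservoir, add 0.2 µl of your stock, and equilibrate over the known condition. That is roughly 0.9 mM inhibitor, eight times the enzyme concentration, counting whatever the micelles hold.

Next to it, set the same drop with DMSO. For each solvent, also leave out the enzyme once and the inhibitor once. If the drop without enzyme precipitates, suspect compound solubility. If the drop without inhibitor does, suspect the protein's tolerance of the solvent or reservoir. And if DMSO gives you the complex after all, use it.

Last, calculate an omit map, because a handsome crystal may be empty. Only when that density distinguishes the two poses should you tell the chemists where to build.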